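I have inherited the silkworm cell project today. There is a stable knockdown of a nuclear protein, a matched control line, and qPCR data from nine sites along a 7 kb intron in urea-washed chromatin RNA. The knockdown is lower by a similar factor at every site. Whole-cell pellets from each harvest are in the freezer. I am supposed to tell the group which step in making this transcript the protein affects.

My instinct says initiation, since faster splicing should depress the ratio most at the 3' end. But that assumes everything on chromatin is nascent. Retained lariats, slowly eaten from their 5' ends, would supply an opposing gradient and could flatten the ratio. I would hardly worry in a typical long mammalian intron, but I cannot assume silkworm behaves that way.

First I need total RNA from those pellets, measured at all nine sites against a genomic DNA standard. I must plot the control before dividing anything. If it slopes down toward the 3' end, lariat degradation outruns polymerase, and a rising knockdown/control total RNA ratio points to slower splicing. If it slopes up, the same rise points to faster splicing. Skipping this plot could reverse my answer. Slower elongation would tilt that ratio downward either way, while initiation alone would leave both fractions flat.

Next I need polymerase profiling. The fold change in termination-window reads over gene-body reads gives me the speed change, as long as termination dwell time holds constant.

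Then I can fit both sets of ratios together:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

My x is position along length L, F is productive initiation, v is elongation speed, ks is processing rate, and kd is lariat degradation speed. Total RNA gets f = 1, and chromatin gets one unknown f for both lines. I will use replicate errors, examine the posteriors and try different baseline rates.

Evidence for retention is slim, so I will also fit total RNA alone and predict chromatin with f = 0. If that predicts a decline I do not see, retention becomes plausible.

Finally, I will compare spliced/unspliced ratios, measuring mRNA half-life in both lines because decay also sets that ratio. I need steady cultures and little termination inside the intron, and I should test whether slower lariat degradation fits equally well. I will report the direction of any processing change more firmly than its magnitude.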